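Does a label mean the same thing wherever you take it? In blood, helper T cells bearing both CD25 and CD127 are mostly conventional cells. In breast tumours, that pair can pick out cells resembling the regulatory kind, possibly caught while converting, so the blood rule inflates the apparent kinship between lineages.

Or take G42, a mouse line that lights up fast-firing inhibitory neurons in neocortex. In olfactory cortex it lights up different, much slower cells. Both labels earned their reputations in one place and catch something else in another.

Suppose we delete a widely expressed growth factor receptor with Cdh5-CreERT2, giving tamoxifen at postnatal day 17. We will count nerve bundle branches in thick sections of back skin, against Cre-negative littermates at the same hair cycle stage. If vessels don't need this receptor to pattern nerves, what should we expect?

Again, a reputation decides which cells we think we have. Cdh5 is our label, endothelium its advertised target, and skin the new territory. As it happens, the perineurial cells that sheathe skin nerves also express Cdh5, or VE-cadherin, and this driver recombines them. Losing the receptor Alk1 there can increase branching, though the evidence is thin and our receptor may behave differently. So branching could change even if vessels are irrelevant, and we would wrongly credit them.

Assign any change to Cdh5-expressing cells, endothelial and perineurial included. Then delete with Krt19-CreERT, which labels perineurium but spares skin vessels, and count branches per labelled nerve against reporter-bearing controls. To claim endothelium, use a driver verified to spare perineurium.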